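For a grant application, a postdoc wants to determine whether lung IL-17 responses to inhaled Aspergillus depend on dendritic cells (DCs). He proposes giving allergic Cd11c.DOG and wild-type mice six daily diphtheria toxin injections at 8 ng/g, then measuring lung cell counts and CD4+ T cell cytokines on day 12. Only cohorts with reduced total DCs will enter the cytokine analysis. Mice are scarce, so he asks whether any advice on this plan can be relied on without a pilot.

The entry rule would discard successful experiments. This regimen lowers conventional DCs, but CD64+ inflammatory DCs rise and keep the total from falling.

He should instead count XCR1+ cDC1s, Mgl2+ cDC2s and CD64+ DCs within the MHCII+CD11c+ gate, after removing macrophages by MerTK and Siglec-F. Each needs a number and a proportion, compared with his challenged, toxin-treated wild types.

The dosing and this subset check need no pilot, as both work in this line and model at day 12. He can also rely on losing cDC1s and alveolar macrophages as evidence of toxin activity, and can verify that in the main cohort. What he cannot assume is that every missing Mgl2+ cell died, since some might have changed markers.

He should expect T cell type 17 cytokines to fall. Neutrophils rise and cannot stand in for them. Because several populations change, including macrophages, the application can claim an effect of CD11c-directed depletion but cannot credit one subset.

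He should proceed without a pilot, admit cohorts on their subset losses, and report the CD64+ gain too.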